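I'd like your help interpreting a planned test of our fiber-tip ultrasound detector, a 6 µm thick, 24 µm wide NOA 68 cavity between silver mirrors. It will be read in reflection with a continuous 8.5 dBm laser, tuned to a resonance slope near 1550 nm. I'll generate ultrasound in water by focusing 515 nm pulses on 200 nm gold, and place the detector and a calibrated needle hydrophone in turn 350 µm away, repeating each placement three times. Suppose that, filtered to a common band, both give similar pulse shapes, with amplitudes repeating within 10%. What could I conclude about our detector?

Your 8.5 dBm readout is about 7 mW, so I would consider whether absorption in the silver warms this tiny cavity. It may shift the resonance, but the heating is steady, far slower to change than the ultrasound, and already included when you tune to the slope at that power. Substantial drift would have spoiled your 10% repeatability.

You could conclude that the detector records the acoustic pulse repeatably and about as faithfully as the hydrophone within their common band. Dividing its signal by the hydrophone pressure gives its sensitivity in that band, at this readout power and geometry, with an uncertainty combining your scatter and the hydrophone's calibration.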